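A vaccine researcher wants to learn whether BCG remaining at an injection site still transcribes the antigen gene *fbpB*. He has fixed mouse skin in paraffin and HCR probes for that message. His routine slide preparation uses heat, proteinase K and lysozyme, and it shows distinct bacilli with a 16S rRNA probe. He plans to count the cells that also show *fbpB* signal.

Ribosomal RNA vastly outnumbers any single mRNA, so a barely permeable bacillus can show 16S while its messages go undetected.

**1. Why is more lysozyme unlikely to secure an accurate count?**

Lysozyme cuts peptidoglycan, which is shielded by capsule and covalently anchored mycolic acids. His routine targets neither covering.

**2. What should he do instead?**

He should remove the outermost layers first, with RNase inhibitor throughout the digestions. The order is amylase with pullulanase (1 hour), 1% SDS (15 minutes), proteinase K (10 minutes), achromopeptidase (40 minutes) and 0.2 M HCl (2.5 minutes). Recombinant trehalose dimycolate hydrolase (1 mg/mL) and lysin B (1.5 mg/mL) then cleave mycolate esters for 2 hours, ahead of lysozyme (10 mg/mL, 1 hour). Everything runs at 37°C except the room-temperature SDS. Retrieval at 95°C for 15 minutes ends the sequence.

**3. How will he know it works?**

He must test it, since results with *M. tuberculosis* vary among labs and transfer to BCG is untested. He should compare old and new preparations on neighboring sections, probing an mRNA known to be expressed.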